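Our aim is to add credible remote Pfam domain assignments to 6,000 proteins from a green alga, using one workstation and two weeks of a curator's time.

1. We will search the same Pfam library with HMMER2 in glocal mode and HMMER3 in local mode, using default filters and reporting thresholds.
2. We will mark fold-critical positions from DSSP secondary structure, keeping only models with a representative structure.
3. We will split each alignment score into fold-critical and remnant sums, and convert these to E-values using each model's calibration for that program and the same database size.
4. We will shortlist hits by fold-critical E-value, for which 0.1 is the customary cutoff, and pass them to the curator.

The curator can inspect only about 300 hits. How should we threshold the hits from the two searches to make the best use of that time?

The two searches share a library and a database size, so I can rule out search space as a reason for their E-values to differ. Keeping only models with a structure limits coverage, but does so equally for both. What troubles me is the assumption, between steps 3 and 4, that 0.1 will mean the same thing in each program.

HMMER2 in glocal mode must account for the whole domain, so poorly matching or missing structural elements count against a hit. HMMER3 in local mode can keep the best stretch and leave out the rest. A short resemblance to a couple of helices could therefore earn a good fold-critical score without supporting the fold. Its filters also mean that the hits reaching dissection have already been selected for a strong segment.

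Does using each program's own calibration repair this? I don't think so. Those calibrations describe complete scores under different scoring schemes, and neither was fitted to a sum over selected positions. I would trust the converted values to rank hits roughly within a program, but not to give comparable error rates. I expect 0.1 to be more permissive for HMMER3, which could fill the curator's list with fragments. I am fairly sure the cutoffs should differ, less sure of the direction, and unable to derive the gap from the outline.

Taking 150 hits from each would only hide the mismatch, while demanding agreement would discard remote domains that just one mode finds. Shuffled sequences would offer a cheap error estimate, but they lose the helical and strand patterns most likely to mislead here. Real proteins of known structure make better negatives, and searching a few thousand should be manageable on the workstation without using the curator.

I would therefore set a separate threshold for each program. Run a nonredundant set of structurally classified domains through the unchanged pipeline, count matches to clearly unrelated folds as false, and find the cutoffs that give both programs the same number of false hits per query. Apply these to the alga, merge duplicate hits to the same region and clan, and set aside assignments that Pfam's gathering thresholds already accept. Then tighten the shared error level until no more than 300 new candidates remain.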